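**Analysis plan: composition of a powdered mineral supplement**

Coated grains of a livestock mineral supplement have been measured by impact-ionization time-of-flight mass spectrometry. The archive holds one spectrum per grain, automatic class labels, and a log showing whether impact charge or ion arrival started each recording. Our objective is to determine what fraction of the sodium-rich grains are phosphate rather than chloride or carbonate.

We will cross-tabulate composition and trigger mode. If phosphates are strongly associated with impact triggering, we will divide impact-triggered phosphate grains by all impact-triggered sodium-rich grains, assuming that each salt triggers on impact equally readily.

The whole-class fraction will serve only as a low estimate. Recordings started by Na⁺ omit that peak, which can cost phosphates their sodium-rich label while cluster peaks preserve it for the other salts.

Because evidence for this loss is limited, we will also clip complete spectra immediately after Na⁺ and check which salts remain correctly labeled.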